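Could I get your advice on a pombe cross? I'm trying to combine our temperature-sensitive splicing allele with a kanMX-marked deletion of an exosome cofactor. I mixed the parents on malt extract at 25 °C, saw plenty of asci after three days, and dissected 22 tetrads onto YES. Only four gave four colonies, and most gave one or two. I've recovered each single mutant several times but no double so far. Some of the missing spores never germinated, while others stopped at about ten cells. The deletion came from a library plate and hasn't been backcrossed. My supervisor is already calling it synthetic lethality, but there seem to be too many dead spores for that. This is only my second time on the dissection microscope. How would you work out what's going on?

You're right to hesitate. Synthetic lethality between unlinked genes kills only a quarter of spores, mostly leaving three colonies per tetrad. I'd suspect additional trouble from the library strain, then dissection damage or warm plates.

1. Score survivors for G418 resistance and temperature sensitivity, and infer the missing genotypes where possible. Dead wild types or singles indicate another problem, while ten-cell arrests that are consistently doubles support your supervisor.
2. Cross each parent to wild type alongside a wild-type control cross, germinating at 25 °C for a week. Death everywhere suggests technique or media, while death with one parent implicates that strain.
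3. PCR-check the deletion and backcross it two or three times, or remake it in your background.
4. Repeat with about 40 tetrads. If doubles remain absent despite healthy singles, exclude tight linkage and confirm by plasmid rescue.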